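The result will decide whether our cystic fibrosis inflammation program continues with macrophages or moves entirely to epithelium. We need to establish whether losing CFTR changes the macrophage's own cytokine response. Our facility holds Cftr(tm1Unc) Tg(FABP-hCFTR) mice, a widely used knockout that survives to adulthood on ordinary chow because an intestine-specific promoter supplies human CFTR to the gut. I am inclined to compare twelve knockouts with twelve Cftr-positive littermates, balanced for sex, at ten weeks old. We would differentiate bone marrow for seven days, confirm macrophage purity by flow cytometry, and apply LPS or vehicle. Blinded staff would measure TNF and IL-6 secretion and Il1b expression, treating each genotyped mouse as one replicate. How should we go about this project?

The comparison only answers the question if the knockout macrophages actually lack CFTR. Their mouse gene is disrupted, but every cell also carries a functional human CFTR transgene, and its restriction to the gut rests on a promoter fragment. Such fragments can be active outside their intended tissue, depending on insertion site and copy number. Macrophages normally express very little CFTR, so even slight leakage could replace a meaningful share of it. Both groups might then respond alike, and the program would abandon macrophages without having tested CFTR loss. Neither genotyping nor flow cytometry for purity would reveal this.

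Could a difference instead reflect inflammation elsewhere in the donor? Marrow can retain some memory of its environment, but gut correction reduces illness, littermates share much of their background, and seven days of differentiation removes most immediate host signals. With purity confirmed, I consider this a reasonable test of the cell's own response.

As for numbers, twelve mice per group gives a standard error of about 0.41 standard deviations for the difference, and therefore roughly 80% power for an effect of 1.2 standard deviations. That is adequate for a substantial phenotype, and the confidence intervals will show what smaller effects remain possible. Using mice as replicates and blinding the staff are both right. More animals, however, would do nothing to expose a defect that the transgene had rescued.

I can't say that leakage occurs in these cells, but it is plausible enough to resolve before such a consequential decision. First, test macrophages from a few knockouts, with and without LPS, by human-specific CFTR RT-qPCR, using their intestine as a positive control and nontransgenic macrophages and reactions without reverse transcriptase as negatives. If the transcript is convincingly absent, run the comparison as designed. If it is present, use marrow from transgene-free knockouts or a myeloid-specific deletion, with matched littermates, before letting a negative result move the program to epithelium.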